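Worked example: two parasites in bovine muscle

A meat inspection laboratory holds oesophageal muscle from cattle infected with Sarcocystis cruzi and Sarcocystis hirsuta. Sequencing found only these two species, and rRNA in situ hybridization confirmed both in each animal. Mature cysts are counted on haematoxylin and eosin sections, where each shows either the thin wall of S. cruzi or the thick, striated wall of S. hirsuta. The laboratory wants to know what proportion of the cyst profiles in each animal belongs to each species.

The usual calculation divides one species' count by the sum of both, and its weakness is that anything left undetected disappears from the total. This matters when the counts come from species-specific rRNA probes. Such probes can work on single infections, show no cross-reaction, and nevertheless leave parasites unlabelled in co-infected tissue. Their combined count must then be compared with a genus-wide probe on a neighbouring section of each specimen, with any deficit left unassigned.

In this example, hybridization served only to confirm the infections. The cysts are found with a routine stain and identified by their walls, so a cyst that binds a probe poorly is counted as readily as any other. The ordinary calculation is therefore appropriate, and it proceeds as follows.

1. Select fields by a fixed rule, such as a regular grid with a random starting point, so that conspicuous cysts do not guide the sampling.

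2. Examine each mature cyst profile at a magnification that resolves its wall. Record the number with thin walls as A and the number with thick walls as B.

3. Measure the area of muscle examined, and divide each count by it to obtain densities.

4. Calculate A/(A + B) for S. cruzi and B/(A + B) for S. hirsuta. If an animal had 45 thin-walled and 15 thick-walled profiles, for instance, the shares would be 75% and 25%.

5. Repeat the count in separate blocks from the same animal to see how much the share varies with sampling. Consecutive sections are poor replicates for this purpose, because they cut through the same long cysts.

6. Report the counts, densities and shares for each animal, together with that variation.

The result describes the cyst profiles in the muscle sampled. It cannot show that one species suppresses the other, since the timing and order of infection are unknown.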